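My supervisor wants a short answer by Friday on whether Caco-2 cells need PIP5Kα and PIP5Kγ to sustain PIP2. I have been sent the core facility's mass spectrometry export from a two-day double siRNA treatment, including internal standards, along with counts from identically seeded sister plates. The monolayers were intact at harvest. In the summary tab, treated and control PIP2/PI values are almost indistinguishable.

A quick "they don't need them" would mistake a constant proportion for a constant amount. This treatment can deplete PI in healthy-looking cells, canceling a real PIP2 decline. That isn't established for every line, so I'll calculate PI over its standard per counted cell, comparing groups within experiments. Only a confidence interval excluding a relevant shift justifies the summary tab. Otherwise I'll calculate PIP2 the same way. If noise leaves the loss unresolved, Friday's answer is that we cannot tell, and we should titrate a pan-PIP5K inhibitor for half an hour, verifying PI again.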